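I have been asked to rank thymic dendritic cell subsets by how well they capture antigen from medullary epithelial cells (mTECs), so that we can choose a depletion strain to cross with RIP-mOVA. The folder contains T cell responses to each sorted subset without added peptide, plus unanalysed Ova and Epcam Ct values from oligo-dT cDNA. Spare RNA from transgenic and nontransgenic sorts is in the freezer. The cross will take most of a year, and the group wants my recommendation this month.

I can rank capture by presentation only among subsets that do not make ovalbumin. I cannot assume that from the promoter. RIP-OVAhi gives qPCR signal only in mature mTECs, but RIP-mOVA gives it in several antigen-presenting subsets, including dendritic cells. Polyadenylated antisense RNA could explain that, since oligo-dT would copy it, although real expression remains possible.

First I will compare each subset with its nontransgenic match and calculate 2^(−ΔΔCt) for Ova and Epcam against mature mTECs. A large Ova excess would argue against carryover.

For positives, the recommendation rests on the spare RNA. I will reverse transcribe sense with the reverse primer and antisense with the forward primer, separately, after validating both on known templates. An enzyme-containing, primer-free reaction will measure background, and I will use tagged primers if it is high. Standard curves will give background-corrected sense (S) and antisense (A) copies. I will report S and S/(S+A), then check sense RNA in situ with cell markers.

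Only subsets lacking sense transcript enter my ranking. Otherwise we might spend a year depleting cells that supply their own antigen.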